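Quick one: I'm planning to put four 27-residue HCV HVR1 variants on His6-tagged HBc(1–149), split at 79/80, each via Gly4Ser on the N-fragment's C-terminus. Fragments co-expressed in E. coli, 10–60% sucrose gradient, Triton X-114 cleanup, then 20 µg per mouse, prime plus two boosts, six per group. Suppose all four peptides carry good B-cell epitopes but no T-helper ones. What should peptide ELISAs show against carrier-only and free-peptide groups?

Your peptides don't need helper epitopes of their own as long as they are physically attached to something that has them. An HVR1-specific B cell will take up the particle, present HBc peptides and receive help from HBc-specific T cells. Free peptide offers neither that help nor a repetitive array.

I did consider whether the inserts could spoil assembly, leaving you comparing aggregates with well-formed carrier particles. Splitting at 79/80, however, leaves each peptide with a free end at the spike tip, relieving the strain that makes loop insertions troublesome. Your gradient also separates capsids from loose subunits and gross aggregates, and a quick electron micrograph of the peak will confirm their shape. Even imperfect particles would retain linked help, so erasing the contrast would take a severe failure, which is unlikely here.

The groups also differ in ways that don't cancel exactly. At equal mass, free peptide supplies roughly seven times more epitope, but that works against your expected result. Residual endotoxin may differ between preparations, but it could only modulate titres, and would hardly make carrier-only mice produce HVR1 antibodies. Finally, antibodies to the linker, tag or bacterial contaminants could register if the coating antigen shared them, which synthetic HVR1 peptides without linker or tag avoid.

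I would expect strong IgG binding to the matching peptides in the HBc–HVR1 group, rising with boosting, with carrier-only and free-peptide sera at or near background. If you give the four as a mixture, all four should be recognized, although probably with unequal titres. Both particle groups should respond to the carrier if you coat with the split HBc itself. That pattern would show that the carrier makes these peptides immunogenic, without separating the contributions of linked help and repetitive display.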